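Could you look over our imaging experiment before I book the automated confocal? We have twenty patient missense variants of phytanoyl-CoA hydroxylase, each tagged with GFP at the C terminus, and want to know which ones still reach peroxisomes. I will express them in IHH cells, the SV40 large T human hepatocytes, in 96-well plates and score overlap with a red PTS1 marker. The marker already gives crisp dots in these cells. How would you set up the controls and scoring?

Your enzyme and your marker enter peroxisomes by different routes. The hydroxylase carries PTS2 and needs PEX7, which IHH cells lack. Expect even the wild-type fusion to stay cytosolic while the red dots look perfect, making harmless variants appear mistargeted.

1. Move the experiment to HepG2, or to control skin fibroblasts if liver origin is unimportant.
2. Before plating the variants, confirm that endogenous thiolase and your wild-type fusion both form puncta that overlap the marker.
3. Put wild type and GFP alone on every plate. In cells with similar, modest expression, divide GFP intensity within red puncta by cytosolic intensity, then compare each variant with wild type.
4. If you hope to keep IHH, test it first, as only one stock underlies the evidence. If PTS2-GFP is diffuse, co-transfect it with PEX7 or PEX5L separately and image after three days. Only PEX7 should restore puncta.

Do any follow-up α-oxidation work in a validated host too. Restored import in IHH would not by itself establish that its deficient α-oxidation and plasmalogens had recovered.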